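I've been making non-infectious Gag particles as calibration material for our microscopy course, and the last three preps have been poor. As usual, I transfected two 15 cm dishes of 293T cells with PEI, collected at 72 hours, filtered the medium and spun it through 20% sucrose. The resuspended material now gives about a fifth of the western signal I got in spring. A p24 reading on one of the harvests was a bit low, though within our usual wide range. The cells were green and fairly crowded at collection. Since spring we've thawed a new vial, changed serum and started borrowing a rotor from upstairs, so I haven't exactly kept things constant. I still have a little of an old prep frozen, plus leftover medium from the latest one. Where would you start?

I'd start with the borrowed rotor. A roughly normal harvest p24 with a fivefold drop in the final material points to loss during pelleting or resuspension, although one reading can't exclude lower production.

Run one western with the old prep, the latest prep and the leftover medium, using a few dilutions of each. If the old prep also looks weak, suspect the antibody or transfer, or its storage. Otherwise, use the volumes to calculate how much of the medium's Gag reached your pellet. Plenty in the medium but little recovered implicates the spin, while little in either implicates production. If the medium is too dilute to blot, pellet 1 mL at 20,000 g for 90 minutes in a cold microfuge, or compare medium and prep by p24 ELISA.

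Meanwhile, check the rotor's radius and k-factor, because the same rpm and time can give very different pelleting. Aim for about 100,000 g for two hours at 4°C, with the same cushion depth as before. If you've moved from swinging buckets to a fixed angle, the pellet will be smeared up the outer wall and easily missed. Mark that side, let the pellet soak in 100 to 200 µL of cold PBS for a few hours, and rinse the wall as you resuspend. Keep the supernatant until you've seen the blot.

If production is down, compare old and new serum and cell stocks, where available, in a six-well plate. Green cells show that transfection worked but say little about release. Transfect at about 70% confluence, harvest at both 48 and 72 hours, and test the new vial for mycoplasma. Crowded cultures also clog filters, so clarify first and use 0.45 µm PES.

If the course is close, bypass the rotor by precipitating with 8.5% PEG 6000 and 0.3 M NaCl overnight at 4°C, then spinning at 4,000 g for 30 minutes. Check for clumps before using that material for calibration.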